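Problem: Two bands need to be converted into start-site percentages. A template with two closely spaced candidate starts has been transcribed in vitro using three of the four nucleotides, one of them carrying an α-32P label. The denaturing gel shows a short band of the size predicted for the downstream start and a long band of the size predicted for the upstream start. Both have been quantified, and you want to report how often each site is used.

Identify the long band's 5′ end first, by repeating the reaction with the downstream start's γ-32P nucleotide as the only label. If that label appears in the long band, the band contains downstream RNA. Misincorporation or contaminated stocks can carry polymerase to the next position requiring the omitted nucleotide, so anything up to the entire "upstream" band may be misassigned, however clean it looks.

1. Control the labeling. Do not treat with phosphatase, and include inactive enzyme, since kinases can also transfer the label. Test the upstream γ nucleotide separately. Its presence does not rule out a mixture, while its absence may reflect label dilution or missing cellular factors. If both starts use the same nucleotide, map longer transcripts by primer extension instead.

2. Calculate p − s for each start s and the first few stops p. Lengths coincide when two stops have the same spacing as two starts. If no plausible products coincide and the gel resolves them, you can assign by size.

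3. Add a lane with all four nucleotides. Short bands common to both lanes are probably abortive. Omission products longer than every first-stop length show leakage, but a leak can exist without them.

4. Correct the signals. Take r as the long-to-short ratio with the downstream γ label. In an otherwise identical body-labeled reaction, divide the short band's signal by its number of labeled phosphates to get S. Downstream RNA is D = S(1 + r). Upstream RNA is U = (long-band signal − rSn)/m, where n and m count labeled phosphates in the read-through and upstream products.

5. Report U/(U + D) as the upstream share if further read-through is negligible and turnover is similar. Without 5′-end evidence, report zero to the apparent share.

6. Try purer nucleotides and shorter incubations. A falling long-band share supports read-through. There is no established leak rate to borrow, so measure it with your enzyme.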